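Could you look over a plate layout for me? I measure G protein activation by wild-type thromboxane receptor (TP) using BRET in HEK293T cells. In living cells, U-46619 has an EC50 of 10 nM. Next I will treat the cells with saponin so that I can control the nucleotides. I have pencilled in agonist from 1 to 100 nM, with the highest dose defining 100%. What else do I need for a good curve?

Raise the top dose to 10 µM. Prostanoid receptors often lose ligand affinity when cells are opened, and in this assay you should allow for about 30-fold lower potency. With an EC50 of 300 nM, the wells you intended to call 100% would reach only a quarter of maximum. Lost amplification is not the whole explanation, since unamplified conformation sensors also shift, and matching buffers does not prevent it.

1. Titrate GTP in the permeabilized cells, starting around 1 µM. Too little can stabilize receptor–G protein complexes and may hide an affinity loss.
2. Include GTP-only wells and subtract their response. Check that apyrase abolishes signalling.
3. If you have spare wells, add 100 nM agonist, followed by a saturating dose in the same well. Divide the first response by the final one to get f. Assuming a Hill slope of one, EC50 = 100 nM × (1 − f)/f.
4. Lay out 3, 10, 30, 100 and 300 nM and 1, 3 and 10 µM, solubility permitting, with equal solvent throughout. This covers both an unchanged EC50 and a 30-fold increase. Recentre if the pilot calls for it.
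5. Put intact cells on the same plate. Examine raw BRET baselines and amplitudes, and normalize each preparation only after its highest doses level off. If a curve is flat, consider whether the receptor is already active before adding more agonist.
6. To attribute a shift to affinity, compare antagonist Schild plots in both preparations, because a G protein EC50 also depends on coupling. Label every value with its preparation.

The expected shift rests on one laboratory's work in HEK293-derived cells, and findings elsewhere are mixed. Use it to fill the plate, then let your paired curves tell you whether it holds for your cells.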